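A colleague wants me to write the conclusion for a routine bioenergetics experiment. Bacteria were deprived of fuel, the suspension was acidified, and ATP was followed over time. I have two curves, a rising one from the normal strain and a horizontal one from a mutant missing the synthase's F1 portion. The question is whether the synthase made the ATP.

For now I can only write "consistent with synthase activity, although general metabolic impairment is not excluded." Losing F1 can leave starved cells unable to make much ATP even by substrate-level routes. Meanwhile, an FO deletion that metabolises normally can retain part of the acid response.

To say more, I need both deletions beside the normal strain, each starved and then given acid, mock and glucose in parallel. A weak glucose response disqualifies a mutant. If one responds normally, I'll deduct its mock-corrected acid rise from the normal strain's and provisionally attribute only that difference to the synthase.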